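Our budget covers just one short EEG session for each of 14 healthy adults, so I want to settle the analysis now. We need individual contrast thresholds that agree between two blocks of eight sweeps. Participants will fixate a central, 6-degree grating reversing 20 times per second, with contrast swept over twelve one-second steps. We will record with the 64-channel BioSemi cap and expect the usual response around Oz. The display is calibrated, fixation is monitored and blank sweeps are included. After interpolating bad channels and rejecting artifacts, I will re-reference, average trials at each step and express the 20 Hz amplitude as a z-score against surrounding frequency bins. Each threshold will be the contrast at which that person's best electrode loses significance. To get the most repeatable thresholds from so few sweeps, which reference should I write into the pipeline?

Near threshold, repeatability depends on how much noise remains around 20 Hz. One-second steps give bins 1 Hz apart, and eight sweeps reduce random noise by less than a factor of three, so the reference that gives the largest amplitude need not give the steadiest z-score.

Your small central grating should drive a fairly compact patch of cortex near the occipital pole. Oz will record that response along with widespread background activity and some muscle noise. Subtracting Cz or a frontal site preserves the response, but brings in sensorimotor beta or forehead muscle activity in the very band you are testing. Mastoids risk adding jaw and neck activity. The average of 64 channels is quieter, but leaves much of the background common to the back of the head. Nearby electrodes share that background while seeing less of the response, so subtracting them should remove proportionally more noise than signal.

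A local reference could cancel a broad response, particularly if it uses immediate neighbors. Your stimulus makes that less worrying, and a wider spacing reduces the risk further. It also adds each reference electrode's own noise, which averaging several keeps small. A full spline Laplacian is less attractive because Oz lies near the edge of the cap, where the estimate is less well constrained.

Differences in cortical folding will move the peak between people, which justifies your individual choice of electrode. However, searching all 64 afresh at each step would favor whichever had lucky noise. Fixation and display errors are already covered, and your blanks will show how often the criterion is passed by chance.

I would write in a local, Laplacian-style reference, subtracting the mean of PO7, PO3, Pz, PO4 and PO8 from each of O1, Oz and O2. Choose each person's best of those three from the highest contrast steps, and keep it fixed across both blocks. I am fairly confident this will beat a distant reference, and moderately confident it will beat the common average.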